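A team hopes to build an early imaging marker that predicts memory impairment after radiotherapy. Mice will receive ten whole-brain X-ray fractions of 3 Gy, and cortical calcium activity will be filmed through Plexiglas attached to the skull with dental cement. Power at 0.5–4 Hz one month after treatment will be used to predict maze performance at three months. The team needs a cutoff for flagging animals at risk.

Most people would first implant, record a baseline, and base the cutoff on each mouse's percentage decline.

**Question 1. Why might that cutoff mislead, even with shams?**

The X-rays can degrade the implanted window itself. Recorded ΔF/F is aΔF/(aF₀ + B), with transmission a and background B, so lost transmission cancels only when background is negligible. Blur reduces amplitude further. Because power goes as amplitude squared, losing a tenth of the amplitude optically would remove about a fifth of the power. The cutoff would partly describe the implant. Baseline and sham recordings both use unexposed windows and cannot correct it.

**Question 2. How should the data for the marker be collected?**

The essential change is to complete radiation before fitting windows. Randomize mice of one age to the ten weekday fractions or matching anesthesia. Implant all of them some 7–14 days after the course, treating this as an unproven guide and waiting for adequate scalp condition and weight. Follow recovery with a week of head-fixation practice. Image near days 28, 56, and 84 after the course, always inspecting raw fluorescence, reflectance, and vessel detail under identical settings. Correct for hemoglobin absorption, calculate spectra, and express power relative to the unirradiated cohort at the same animal and window age. Derive the cutoff from those day 28 values and the later maze scores.

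**Question 3. Could recordings from mice irradiated with windows attached be added?**

They should not be taken as neural measurements without electrophysiological confirmation or a repeat using later implantation. Nor should their deficits be dismissed, since radiation may truly suppress delta activity. Band-specific loss above the noise floor points toward biology, and uniform loss toward optics. Evidence for the artifact remains slight and its magnitude unknown. The team can check by comparing exposed and sham windows in living mice across all three months.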